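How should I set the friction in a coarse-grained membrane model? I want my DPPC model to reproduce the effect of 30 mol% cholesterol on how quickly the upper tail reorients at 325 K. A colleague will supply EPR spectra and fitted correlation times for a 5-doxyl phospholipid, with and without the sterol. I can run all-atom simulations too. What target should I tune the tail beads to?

The natural first move is to raise the friction until your tails slow by the same factor as the EPR times. That could make your lipids imitate the label. In atomistic fluid DPPC, cholesterol makes this nitroxide about twice as slow, while the ordinary chain's carbon 5 becomes much more ordered at nearly the same effective correlation time. You could end up adding friction where the model needs more order.

That finding depends on one force field, and different labs get different results, so check before choosing a target.

Run the labelled all-atom bilayer at 325 K with and without cholesterol, with independent repeats. In every frame, take the cross product of the nitroxide's two N–C bonds and that of the two C–H bonds on carbon 5 of the unlabelled lipids. Normalise them. Following unmatched axes would change the comparison.

For each axis u, compute C(t) = ⟨P2(u(0)·u(t))⟩ over all molecules and time origins, using P2(x) = (3x² − 1)/2. Keep running until you see a plateau. Then fit

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

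Tabulate the order S and the time wτ1 + (1 − w)τ2 separately, and get each axis's with-to-without time ratio and its error from the repeats. Don't try a constant probe-to-lipid conversion. In simulated DPPC, expect the probe to be roughly three to five times slower than the host without cholesterol, and six to ten times slower with it.

Next, predict spectra and compare them with your colleague's. A dozen probes at 100 ns each is workable, but confirm that the line shape converges. Extra width reflects order as well as time, so it doesn't prove slowing. For the host, I would first try checking the C–H dynamics against NMR relaxation.

If the ratios match within small errors, use the EPR ratio for this condition. If they differ beyond error, drop it and take the host's simulated order and time ratio as separate, provisional targets.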